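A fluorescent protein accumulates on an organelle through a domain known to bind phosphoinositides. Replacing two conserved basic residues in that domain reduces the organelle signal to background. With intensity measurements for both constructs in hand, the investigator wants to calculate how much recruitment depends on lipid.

Start with what generates the signal. Let background-corrected recruitment be F(L, P), where L and P denote the domain's lipid binding and partner association, each intact (1) or lost (0).

Wild type gives F(1,1). The desired fractional lipid dependence is:

D = 1 − F(0,1)/F(1,1).

Basic residues can support either activity, so a double mutant may actually supply F(0,0). Substituting that value gives D near one even when lipid contributes little. TKS5 R42A/R93A behaves this way: R42A approximates F(0,1) and largely stays on endosomes, while R93A approximates F(1,0), losing MT1-MMP association and recruitment.

It follows that L and P must both be measured. Make single substitutions and assay lipid binding and partner co-immunoprecipitation, using full-length protein and isolated domain. Calculate D from a mutant lacking only lipid binding, measuring segmented organelles at matched protein and partner expression.

Because strips can miss residual binding, check F(0,1) by acute lipid depletion. Check F(1,0) by deleting the partner's cytosolic tail without endogenous partner present. If no substitution separates the activities, mutants alone cannot determine D.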